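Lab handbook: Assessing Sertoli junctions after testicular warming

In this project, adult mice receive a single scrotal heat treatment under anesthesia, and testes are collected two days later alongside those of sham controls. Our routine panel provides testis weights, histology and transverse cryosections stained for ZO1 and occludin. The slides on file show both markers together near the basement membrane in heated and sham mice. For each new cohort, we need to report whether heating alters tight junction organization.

A cross-section shows the Sertoli junctional mesh from its edge, where a torn mesh can look just like a complete one. Our slides therefore establish basal position only. Judge continuity as follows, washing between treatments.

1. Tease fresh, decapsulated testes into tubules, keeping the walls intact for surface viewing.
2. Apply 1 mg/ml collagenase for 5 minutes at room temperature to clear interstitial cells.
3. Preserve the junctions with 1% paraformaldehyde and 2 mM CaCl₂ in PBS for 5 hours at 4°C.
4. Admit antibodies by treating for 25 minutes with 0.25% Triton X-100 and 0.05% Tween 20 in PBS.
5. Reduce background with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS for 1–2 hours.
6. Label the borders with anti-ZO1 overnight at 4°C, then secondary antibody for 1–2 hours, and mount.
7. Project confocal stacks of the near wall alone. This is the decisive step, because it exposes gaps without far-wall signal covering them.
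8. Compare continuous outlines with fragments across several regions, since junctions remodel with stage. Require connected networks in shams to exclude handling damage, and record germ cell loss as a possible contributor.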